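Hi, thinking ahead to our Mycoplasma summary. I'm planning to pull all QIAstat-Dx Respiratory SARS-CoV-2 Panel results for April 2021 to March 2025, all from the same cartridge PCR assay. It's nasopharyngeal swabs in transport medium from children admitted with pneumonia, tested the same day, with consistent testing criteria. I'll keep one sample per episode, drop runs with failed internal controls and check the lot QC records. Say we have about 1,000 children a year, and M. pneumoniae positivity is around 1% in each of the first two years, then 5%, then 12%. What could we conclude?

Picture the bacterium attached to a child's airway lining. It is swabbed off, dropped into transport medium and left for a few hours. Without a cell wall it is fragile, and it may stop growing or die, but the cartridge is about to lyse it anyway. All it must retain is its DNA, which should comfortably survive a same-day wait. Handling would have to hide over nine in ten early positives, then stop doing so, to create your trend. That is implausible with the same workflow and satisfactory controls.

Before the swab, it might have been lingering harmlessly in the nasopharynx, or living mainly deeper in the lung. Some positives will therefore be carriage and some infections will be missed. That limits individual diagnoses, but with consistent sampling it wouldn't manufacture a twelvefold rise, and increased carriage would itself indicate more circulation.

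You can conclude that M. pneumoniae detection rose markedly among children admitted with pneumonia, from about 10 episodes a year to 50 in 2023–24 and 120 in 2024–25. With steady denominators, that supports a real local resurgence. Report it as PCR positivity in admitted children, since it doesn't measure community incidence or prove the cause of every pneumonia.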